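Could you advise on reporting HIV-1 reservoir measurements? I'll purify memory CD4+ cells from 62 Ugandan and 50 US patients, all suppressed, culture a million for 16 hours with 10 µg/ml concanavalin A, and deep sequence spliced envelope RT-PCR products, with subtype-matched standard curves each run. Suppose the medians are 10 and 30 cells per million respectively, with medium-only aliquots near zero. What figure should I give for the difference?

If your difference proved misleading despite good controls, I would look first at induction. Standards check detection, and medium-only wells check background, but neither shows how well concanavalin A activated each patient's cells. To explain the whole gap, though, it would have to work only a third as well in the Ugandan samples. You are giving purified memory cells from suppressed patients the same strong polyclonal stimulus, so a modest difference is plausible but a threefold one is unlikely, provided handling and viability are comparable. CD69 staining on a subset would reveal a gross activation deficit.

The other candidate is poorer amplification of Ugandan viruses. Your subtype-matched curves address the systematic part of that. Individual primer mismatches could still lower some readings, but they would have to be widespread to move the median threefold.

I would report the Ugandan median as one third of the US median, 10 versus 30 cells per million memory CD4+ cells, which is about 67% lower or 20 fewer per million. Give a confidence interval for the ratio, and call the quantity the concanavalin A-inducible, envelope RNA-expressing reservoir, since the assay doesn't count total or replication-competent proviruses.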